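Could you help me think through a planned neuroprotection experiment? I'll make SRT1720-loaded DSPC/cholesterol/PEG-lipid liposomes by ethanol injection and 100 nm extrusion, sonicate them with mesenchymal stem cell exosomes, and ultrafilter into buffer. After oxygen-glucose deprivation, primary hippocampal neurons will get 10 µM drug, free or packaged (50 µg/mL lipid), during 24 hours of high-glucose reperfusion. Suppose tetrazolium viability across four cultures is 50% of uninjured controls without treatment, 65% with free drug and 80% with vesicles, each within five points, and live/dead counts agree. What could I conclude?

The straightforward reading is that both treatments protect and the vesicles protect more. Free drug recovers about 30% of the lost viability and the packaged form about 60%. The 15-point steps are well beyond your variation between cultures, and the matching live/dead counts indicate surviving cells, beyond any effect of SRT1720 on tetrazolium metabolism.

Could the carrier be harming the neurons and skewing the comparison? DSPC, cholesterol and PEG-lipid make a fairly inert, non-cationic membrane, and 50 µg/mL for a day is a modest exposure. More decisively, toxicity would lower survival in the vesicle group, which already does best. It could make you underestimate the benefit, but it could not create the advantage you see.

So the reading holds. At 10 µM SRT1720, the loaded liposome–exosome formulation protects hippocampal neurons better than free drug over 24 hours of reperfusion, roughly doubling the rescue. That conclusion applies to the formulation as a whole, including whatever the exosomes contribute.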